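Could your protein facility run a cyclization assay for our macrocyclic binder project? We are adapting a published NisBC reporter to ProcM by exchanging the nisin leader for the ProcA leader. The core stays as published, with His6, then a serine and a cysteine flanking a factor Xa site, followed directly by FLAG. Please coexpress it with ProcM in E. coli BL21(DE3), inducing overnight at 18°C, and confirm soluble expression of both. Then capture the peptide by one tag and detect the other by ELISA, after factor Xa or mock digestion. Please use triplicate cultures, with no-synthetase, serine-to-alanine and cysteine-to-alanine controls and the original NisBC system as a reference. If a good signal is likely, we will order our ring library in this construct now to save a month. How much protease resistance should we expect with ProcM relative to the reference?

The reporter works because a thioether across the factor Xa site keeps His6 and FLAG connected, whether it blocks cleavage or just holds the cut pieces together. So I need ProcM both to dehydrate this serine and to join it to this cysteine. The ProcA leader should recruit the enzyme, but it doesn't guarantee either reaction.

I wonder first whether overnight induction is long enough. ProcM is slow, and extra time could raise the modified fraction if the ring is merely slow to close. That gain ends if the dehydrated serine is instead captured by glutathione, or if the peptide degrades. Overnight at 18°C is reasonable for this enzyme, so I wouldn't count on longer expression to rescue a poor substrate.

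The core concerns me more. ProcM accepts many sequences, but ring closure depends considerably on how the peptide itself tends to fold. Here the serine sits beside six histidines and the cysteine directly against the very acidic FLAG tag. Nearby negative charge can disfavor the thiolate needed for closure, and these neighbors may also hinder recognition. Success with NisB and NisC tells me little about whether a different enzyme tolerates them.

Digestion time can also distort the comparison. Too little leaves linear peptide looking protected, while digestion beyond complete cleavage adds no discrimination and risks cuts outside the ring. Your no-synthetase and alanine controls should expose the former, and the NisBC reference should reveal gross overdigestion. Mock digestion accounts for differences in yield, and the solubility check covers simple expression failure. I would therefore trust a clear positive, but none of these controls makes one more likely.

My expectation is less resistance than the reference, possibly close to background. I am only moderately sure of that direction and cannot defend a percentage. We can run the assay as proposed, with one added ProcM construct carrying short neutral spacers between the ring and both tags, so that a failure caused by the neighboring residues has a ready remedy. Please hold the library order until one version shows clear protection above its controls, since ordering now risks building the same defect into every member.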